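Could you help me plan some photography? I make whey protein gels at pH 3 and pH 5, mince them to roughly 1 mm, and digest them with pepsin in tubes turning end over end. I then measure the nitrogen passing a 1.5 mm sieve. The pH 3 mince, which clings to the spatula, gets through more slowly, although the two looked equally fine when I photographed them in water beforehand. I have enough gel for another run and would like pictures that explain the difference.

Most people would dilute each digest and spread the fragments out for a clean picture. That underestimates the size the sieve encounters, because sticky mince can form clumps that survive tumbling but separate during dilution. Pictures of undigested mince miss them too.

Photograph the undisturbed digest first. Prepare separate imaging and sieving tubes for each time point. Gently pour the imaging tube into a wide dish and photograph it immediately in its own fluid, without staining, rinsing or brushing. Tilt the dish to see which pieces travel together.

Measure each clump as one object, with watershed splitting off. Calculate d = 2√(area/π) and report the share of total area in objects above 1.5 mm. Only then dilute, disperse and photograph again. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. A nonsticky gel will show how much comes from accidental overlap.

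Sieve the other tube with minimal, identical rinsing. Retained material that disperses into pieces below 1.5 mm supports clumping. This paired imaging is unvalidated, so pilot it on a few tubes.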